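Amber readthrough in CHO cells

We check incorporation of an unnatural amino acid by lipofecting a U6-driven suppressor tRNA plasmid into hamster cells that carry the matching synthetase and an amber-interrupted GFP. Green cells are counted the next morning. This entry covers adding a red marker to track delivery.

Most people would clone CMV-mCherry into the tRNA plasmid. However, a strong Pol II cassette there can cut the fraction showing Pol III activity severalfold, whether tandem or convergent.

1. Co-transfect the marker separately, because sharing a molecule creates the risk.
2. Score green cells as a percentage of all live cells, because the red fraction and the remaining green cells' brightness can both look normal.
3. Compare against the tRNA plasmid alone at equal copy number, because the evidence comes from one human line and separation needs verifying too.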